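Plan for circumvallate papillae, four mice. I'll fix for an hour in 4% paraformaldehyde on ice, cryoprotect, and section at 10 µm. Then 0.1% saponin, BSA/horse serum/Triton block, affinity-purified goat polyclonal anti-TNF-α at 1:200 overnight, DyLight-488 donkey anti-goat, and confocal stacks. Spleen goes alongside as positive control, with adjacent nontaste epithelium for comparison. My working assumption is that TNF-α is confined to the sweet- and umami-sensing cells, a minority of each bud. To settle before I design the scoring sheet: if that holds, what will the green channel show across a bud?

I start with what a 10 µm section contains: a slice through a few dozen tightly packed, elongated cells per bud, of which only a handful would be sweet or umami cells. TNF-α is secreted, so I wonder whether enough stays behind to see. But cells making it hold a pool in the Golgi, vesicles and membrane, while released protein mostly disperses. An hour of cold paraformaldehyde should retain that pool in such small tissue, and the detergents give the antibody access.

Could the goat primary or donkey secondary simply stick to taste cells? Spleen and adjacent epithelium wouldn't fully exclude that. To hide the pattern, though, sticking would have to rival the specific signal across the bud. With an affinity-purified primary, a serum block and a secondary directed against goat rather than mouse IgG, I'd expect only faint haze, perhaps with some signal at the pore. A no-primary section would check the secondary, and knockout tissue would be the strongest check of the primary.

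So if your assumption holds, I expect a few bright, spindle-shaped cells per bud profile, roughly one to five, among a dark majority. Their cytoplasm should be green, possibly granular, around an unstained nucleus, sometimes with a process reaching toward the pore. Some glancing profiles will have none, and adjacent epithelium should be near background, apart from occasional immune cells beneath it. I'd score positive cells over total nucleated cells per bud, following each through the stack. Naming them as sweet or umami cells would take a T1R3 co-label.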